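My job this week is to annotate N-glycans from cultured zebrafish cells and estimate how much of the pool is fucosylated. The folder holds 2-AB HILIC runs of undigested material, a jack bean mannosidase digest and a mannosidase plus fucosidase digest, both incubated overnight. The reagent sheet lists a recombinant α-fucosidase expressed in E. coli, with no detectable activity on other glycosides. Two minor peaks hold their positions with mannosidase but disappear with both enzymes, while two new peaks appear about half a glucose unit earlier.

The fucosidase is recombinant and has been shown to lack other glycosidase activities, which settles how I read these runs. Small peaks lost in an overnight mixture would worry me with enzyme purified from bovine kidney. That material can bring along a little β-N-acetylglucosaminidase, which may remove terminal GlcNAc and leave a glycan without fucose open to mannosidase. Our reagent supplies no such activity, and both peaks have already withstood a night with the mannosidase alone. I can interpret the digests in the normal way.

I'll begin by converting retention times to glucose units against the dextran ladder, so that all three runs share a scale.

After that, I'll match each missing peak to its product. Removing one core fucose should bring a 2-AB glycan forward by about 0.5 glucose units, which agrees with the new positions. Each molecule keeps its single label, so parent and product should have similar relative areas. I'll confirm that as I integrate.

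I'll then annotate both parents as fucosylated, citing their fucosidase sensitivity. Their resistance to mannosidase gets its own note, since it points to capped arms. Core fucose would not protect those arms, and it makes sense that the products remain resistant once the fucose is gone.

For the estimate, I'll go through the remaining peaks as well, because a fucosylated glycan with exposed mannose will already have moved in the mannosidase run. I'll add up the undigested areas of all the fucosylated parents, divide by the total glycan area in that same run and multiply by 100.

Last, I'll put the enzyme source, lot and incubation time in the report. These two assignments need no extra bench work, so I can start the table today.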